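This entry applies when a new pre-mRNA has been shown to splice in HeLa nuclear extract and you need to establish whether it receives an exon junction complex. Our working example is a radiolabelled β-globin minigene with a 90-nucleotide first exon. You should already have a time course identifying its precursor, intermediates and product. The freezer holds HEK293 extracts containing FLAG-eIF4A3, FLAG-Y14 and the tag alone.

Run uncrosslinked pulldowns with and without 1% Empigen BB, and score deposition from the RNA that both baits retain in Empigen. MAGOH–Y14 traps ATP-bound eIF4A3 on RNA in a form that tolerates this detergent. Y14 therefore works as bait despite binding RNA indirectly.

1. **Prepare the controls.** Alongside the minigene, transcribe a 3′ splice-site mutant, versions of both with a first exon of about 15 nucleotides, and intronless RNA. The mutation prevents exon ligation, and the truncation removes the binding site 20–24 nucleotides upstream of the junction.
2. **Add each tagged extract at the start, and splice for about two hours.** Neither bait exchanges appreciably into finished complexes.
3. **Halve the reactions and omit UV.** The clamp holds by itself, and crosslinking gives much the same answer.
4. **Immunoprecipitate the first half in mild buffer.** Use 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. This provides a yield reference, but alone it can overstate deposition because eIF4A3 also associates with splicing complexes.
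5. **Add 1% Empigen to that buffer for the second half.** Keep it in during binding and every wash, because this is the step that eliminates the looser association.
6. **Digest with proteinase K, extract, and load beside 12% of input.** Calculate 0.12 × (pulldown − tag-only)/input for each species, so that differences in splicing efficiency are not mistaken for differences in binding.
7. **Check the expected pattern.** The stalled short-exon RNA shows whether the washes discriminated.

| RNA | Mild buffer | Empigen |
|---|---|---|
| Full exon, spliced or stalled | Both baits | Both baits |
| Short exon, stalled | eIF4A3 only | Neither |
| Short exon, spliced | Neither | Neither |
| Intronless | Neither | Neither |

Record any loss between halves, since this pattern rests on qualitative evidence from one substrate family. Report resistance as stable assembly, which need not involve direct RNA contact. Validate mutant baits, BTZ and UPF3b separately.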